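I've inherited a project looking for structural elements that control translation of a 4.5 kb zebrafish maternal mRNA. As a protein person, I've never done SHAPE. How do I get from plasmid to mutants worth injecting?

Find the regulatory region with reporters first, then use SHAPE-MaP to design mutants within it. Put each UTR on a luciferase reporter, inject about 25 to 100 pg of capped mRNA at the one-cell stage with a control luciferase, and measure activity and RNA levels at your stage of interest. If neither UTR matters, test the coding sequence.

SHAPE is much like hydrogen exchange: flexible nucleotides react, and reverse transcription records the adducts as mutations. Linearize the plasmid, transcribe the full RNA and confirm a single band. Refold a few picomoles in HEPES at pH 8 with 100 mM salt and 5 to 10 mM magnesium at 28 °C. Treat duplicates with 10 mM 1M7 or DMSO alone, then reverse transcribe with random primers and SuperScript II in manganese buffer. Sequence to about 5,000 reads per nucleotide.

ShapeMapper 2 gives reactivities, and SuperFold gives models. Choose three to five high-probability helices in the active region. For each, mutate either strand separately, then combine the mutations to restore pairing, as in a charge-swap experiment. Two defective singles and a rescued double implicate structure. Avoid creating upstream start codons or altering miR-430 sites and polyadenylation elements.

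Keep capping and poly(A) length consistent, since tail length strongly affects translation in early embryos. If the mutants contradict the model, probe with NAI or DMS in embryos, where ribosomes and proteins remodel RNA.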